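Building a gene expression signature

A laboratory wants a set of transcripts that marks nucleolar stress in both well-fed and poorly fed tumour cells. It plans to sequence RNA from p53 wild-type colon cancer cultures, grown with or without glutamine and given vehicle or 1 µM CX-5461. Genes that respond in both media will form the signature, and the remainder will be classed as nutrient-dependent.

The classification is meaningful only if both treated groups are actually stressed. In glutamine-free medium, 1 µM may neither deplete pre-rRNA nor stabilise p53, even though production of uL5 and uL18 persists. Genuine p53 targets would then be discarded as nutrient-dependent merely because the dose was ineffective.

Calibrate before making libraries. After 16 hours in each medium, expose cultures for 8 hours to vehicle and several concentrations spanning 1 to 10 µM. Quantify p53 protein and the 5′ external transcribed spacer of pre-rRNA against medium-matched vehicle. For each medium, select the lowest concentration at which the precursor declines and p53 accumulates, and confirm inhibition with nascent RNA labelling. Deprived cultures may need roughly 10 µM, although support for that figure is limited. Infer a downstream defect only where the precursor declines without a p53 response.

Sequence the calibrated conditions with their vehicles, retaining equal-dose samples for comparison. Since CX-5461 can also damage DNA through topoisomerase II, monitor γH2AX and validate candidate genes with uL5/uL18 knockdown and separately calibrated BMH-21.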